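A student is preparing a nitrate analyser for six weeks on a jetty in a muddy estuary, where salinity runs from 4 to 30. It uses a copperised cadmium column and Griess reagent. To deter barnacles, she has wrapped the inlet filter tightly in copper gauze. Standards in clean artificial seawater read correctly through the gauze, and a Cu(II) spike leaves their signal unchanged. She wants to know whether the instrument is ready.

**1. Do her checks clear the inlet?**

No. Copper there can make estuarine nitrate read a fifth to nine-tenths low. Thiols and chloride apparently stabilise leached copper as Cu(I), which destroys the diazonium intermediate before dye forms, although this mechanism is inferred. Her standards lack thiols, and cadmium systems tolerate Cu(II), so both checks can pass regardless. The column's coating offers no reassurance, because it should stay metallic while the cadmium corrodes.

**2. Which test would reveal the loss?**

She should draw fresh estuary water, spanning the salinity range, through both the gauze and an all-plastic inlet, with realistic standing times. Percentage bias is 100 × (gauze/plastic − 1), judged against replicate scatter. She should repeat this with nitrate in artificial seawater containing 8 mg/L glutathione, a thiol.

**3. What should she deploy?**

She should use a 0.45 µm polyethersulfone filter with a plastic holder and guard, replace it regularly, and check readings against simultaneous bottles taken away from the inlet. A fixed correction cannot rescue the gauze, because the loss tends to grow with salinity.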